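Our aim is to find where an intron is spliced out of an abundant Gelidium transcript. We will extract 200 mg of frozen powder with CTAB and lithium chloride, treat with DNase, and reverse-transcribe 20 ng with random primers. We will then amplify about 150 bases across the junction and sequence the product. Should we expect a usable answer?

You are putting a gel-forming tissue through a long clean-up, which can waste RNA when there is little interference to remove. Slow handling and precipitation are probably why CTAB recovers a quarter or less of what quick guanidine lysis and a column recover from agar-producing reds, often in poorer condition. That matters when someone needs micrograms of intact material.

You may well suffer the same loss, but you need only 20 ng. Even a poor CTAB yield from this much tissue is a few hundred nanograms, more than ten times your requirement. Random priming and a short product tolerate moderate fragmentation, and losing some copies cannot move the splice junction in those that remain. Expect a readable sequence, and go ahead with your CTAB preparation as it stands.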